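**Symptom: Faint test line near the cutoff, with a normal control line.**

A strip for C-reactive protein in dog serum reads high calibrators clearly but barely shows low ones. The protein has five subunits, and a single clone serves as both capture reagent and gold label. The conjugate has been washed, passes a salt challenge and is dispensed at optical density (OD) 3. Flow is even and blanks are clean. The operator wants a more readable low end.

**Possible cause:** The detector dose may be too high or too low. Adding more is tempting, but conjugate binds the protein throughout migration and may fill its epitopes before the brief encounter with the test line. Both heavier coating and extra particles can do this, even after free antibody has been washed away.

**Action:**

1. Add graded amounts of antibody to OD 1 gold and challenge with salt. The minimum stabilizing loading is the smallest amount that holds A540/A620 near its unaggregated value of about 3.
2. Conjugate at 0.5, 1, 1.5 and 2 times this minimum. Block, wash and inspect the spectra, since sparse coatings can allow clumping.
3. Test every batch at OD 0.5, 1, 2, 4, 6 and 8 in one fixed volume. This is the essential step, and it must include settings on both sides of your present loading and OD.
4. Run positives, including a low serum sample, and blanks at least twice per condition. Chart line intensity and background against both factors.
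5. Keep the stable condition with the darkest line and clean blanks. Widen the range if it sits on a boundary.
6. If the line remains faint, try more capture antibody or another running buffer.

**Verification:** Fading with added detector at constant antigen points to epitope masking. Darkening when serum is diluted points to the classical hook effect or matrix interference. Compare the old and revised detection limits with replicated serial dilutions.

**Caution:** Support for masking is limited to line intensities in a little viral work, and findings vary among laboratories, so check the direction for this protein. An assay may prefer OD 0.5 or keep gaining until background caps it around OD 4–6. A pair against separate epitopes is preferable if available, though it also needs titrating.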